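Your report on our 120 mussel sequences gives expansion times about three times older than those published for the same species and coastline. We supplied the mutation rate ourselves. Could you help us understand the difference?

The likeliest cause is the conversion of tau into years. Compare your tau with the published values, per site if fragment lengths differ. If they agree, check the following:

- Generation time may have been applied unnecessarily. Multiplying by a three-year generation time when the rate is already annual triples the age.
- The published rate may be faster, as rates calibrated on recent events often are. Recalculate using theirs.
- Divergence and per-lineage rates may have been confused, although that explains only a factor of two.

The age in years is tau divided by twice the product of sequence length and the annual per-site, per-lineage rate.

If tau itself is higher, check a haplotype network for mixed species or male-type mitochondrial sequences, which many mussels carry, and refit without them. Also look for two nonzero peaks in the mismatch plot. The model fits only one and can still pass its test, so your tau and theirs may follow different peaks.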